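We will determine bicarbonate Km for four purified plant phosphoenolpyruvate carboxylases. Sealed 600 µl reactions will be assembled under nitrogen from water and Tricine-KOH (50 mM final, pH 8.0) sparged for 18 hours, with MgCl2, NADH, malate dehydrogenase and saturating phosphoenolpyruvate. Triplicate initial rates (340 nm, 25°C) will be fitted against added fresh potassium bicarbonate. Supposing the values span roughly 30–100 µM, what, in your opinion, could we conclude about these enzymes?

The enzymes respond to total bicarbonate, whereas the fit uses only what was added. Air-equilibrated solution at pH 8.0 holds roughly 14 µM dissolved CO2 and 600–700 µM bicarbonate, and KOH brings carbonate of its own. Keeping the background below a tenth of the lowest Km means reaching about 3 µM, or more than 99% removal. Long sparging removes most of it, but only about 2% is present as strippable CO2 at this pH, and the other reagents are not described as sparged. Just 30 µl of stocks containing 300–600 µM would add 15–30 µM to the reaction. Sealing cannot remove that, so a background of roughly 10–50 µM is plausible and is comparable to the reported constants.

With background b, the rate is V(S + b)/(Km + S + b), where S is added bicarbonate. Half-maximal rate is reached at S = Km − b, so ignoring the background generally underestimates Km, by an amount that depends on the concentrations fitted. As a rough illustration, a 20 µM background could make true values of 50 and 120 µM look like 30 and 100 µM, turning a 2.4-fold difference into a 3.3-fold one.

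Depletion also deserves attention, since consuming 10 µM bicarbonate changes absorbance by only about 0.06 in a 1 cm path. It matters at the lowest concentrations, but dilute enzyme and early slopes can manage it.

The values would support bicarbonate Km values of the order of tens to a hundred or so micromolar, and probably the ranking if background is uniform. The absolute values are likely too low and the fold differences exaggerated. The background should be measured by running complete sealed reactions without added bicarbonate to their endpoint, converting NADH consumed to bicarbonate one for one after correcting for drift without phosphoenolpyruvate. Rates should then be refitted against added plus residual bicarbonate.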